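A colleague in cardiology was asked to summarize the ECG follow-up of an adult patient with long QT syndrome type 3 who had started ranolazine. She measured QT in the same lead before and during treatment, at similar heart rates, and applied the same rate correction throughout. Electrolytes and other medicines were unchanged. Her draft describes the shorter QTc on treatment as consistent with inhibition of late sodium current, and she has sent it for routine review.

A hasty review would wrongly challenge her reading on the strength of mouse pharmacology. In mouse ventricular myocytes, 30 µM ranolazine lengthens action potentials despite inhibiting late sodium current, presumably through additional targets, so a more selective blocker such as eleclazine is preferred there. These ECGs come from a person. Human repolarizing currents differ, and QTc shortening is the expected response to ranolazine in this syndrome. She should report treatment QTc minus baseline QTc, name the correction formula, and submit her interpretation as written.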